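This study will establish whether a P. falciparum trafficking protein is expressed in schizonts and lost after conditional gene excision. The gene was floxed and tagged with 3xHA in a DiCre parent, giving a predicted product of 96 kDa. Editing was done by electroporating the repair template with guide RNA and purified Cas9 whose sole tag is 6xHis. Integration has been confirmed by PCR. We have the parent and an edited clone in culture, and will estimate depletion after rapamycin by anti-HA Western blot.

**Choice of controls.** An anti-HA band of this size can be ambiguous when editing uses a plasmid encoding 3xHA-Cas9, which may persist and give signals near 168 and 95 kDa. Here Cas9 was supplied as a protein without HA, so neither it nor its fragments carry the epitope. The untransfected parent is therefore the appropriate negative control, and the standard comparison will be used.

1. Synchronise the edited clone and divide the ring-stage culture between rapamycin and an equal volume of DMSO. Handle the parent in the same way. Prepare three independent biological replicates.
2. Harvest all cultures as schizonts, checking smears so that a difference in stage is not mistaken for depletion.
3. Extract DNA from part of each harvest and confirm excision with PCR primers that distinguish the intact and excised loci.
4. Release the remaining parasites with saponin, wash them, and lyse them with protease inhibitors present. Load equal parasite numbers, along with a dilution series of the edited DMSO sample to establish the linear range and detection limit.
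5. Separate and transfer the proteins. Probe with anti-HA and an antibody to a parasite loading control such as aldolase, and record unsaturated images of the full membrane.
6. Accept a band near 96 kDa as the target if it is present in the edited DMSO sample and absent from the parent. Loss after excision will corroborate the assignment.
7. Subtract local background and divide each HA signal by its loading control. For each replicate, calculate percentage depletion as 100 × (1 − normalised rapamycin signal/normalised DMSO signal).
8. Report the individual values, their mean and their range. Express an undetectable band as below the detection limit.

**Interpretation.** Any remaining 96 kDa signal above the parental background will be read as residual target. The excision PCR will help show whether it reflects unexcised parasites or protein that has not yet turned over.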